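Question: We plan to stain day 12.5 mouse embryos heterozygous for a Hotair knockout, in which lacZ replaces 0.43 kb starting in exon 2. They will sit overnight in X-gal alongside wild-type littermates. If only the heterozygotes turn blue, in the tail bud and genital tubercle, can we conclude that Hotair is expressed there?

Best answer: Endogenous enzyme activity wouldn't explain it, since the littermates would be blue too. With any knockout doubling as a reporter, I also ask whether the deletion has taken sequences that shape expression. The near-complete Hotair replacement, starting in exon 1, gives a skeletal phenotype yet fails to report. The suspected, unproven reason is loss of regulatory or splicing elements in the first exon or intron.

That would require those regions to be missing, and your allele keeps both. It is also the very design whose staining agrees with in situ hybridization.

So yes, read the blue as Hotair expression in those two structures at that age. Stain as planned, photograph both genotypes, and report the pattern in the ordinary way.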